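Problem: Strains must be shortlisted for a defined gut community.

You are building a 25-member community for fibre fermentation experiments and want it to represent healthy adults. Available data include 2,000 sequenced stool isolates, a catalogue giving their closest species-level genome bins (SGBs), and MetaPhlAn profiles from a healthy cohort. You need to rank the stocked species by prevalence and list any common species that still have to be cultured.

Both lists depend on catalogue labels pointing to the right profile rows. Closest-genome labels can differ from MetaPhlAn's marker-based calls across a whole bin, even when the releases match. One such mismatch can spoil both lists: a common species in your freezer ranks as absent, while the row that really represents it looks uncultured. Inspecting only weak matches will not rule this out.

Complete these steps before ranking.

1. Refresh the catalogue with FastANI, using centroids from the cohort's database release, or representatives for bins lacking one.
2. Mark best hits as tentative assignments when identity is over 94% and matched fragments make up over 30% of all query fragments. These are practical cutoffs for gut bacteria.
3. Build a test panel containing every rejected genome and a random sample from every bin, however secure it looks. Three to five each is reasonable, although that number is untested.
4. Create artificial reads for each panel genome on its own. Use ART, tenfold coverage and the cohort's read length.
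5. Repeat the cohort's MetaPhlAn run on these reads, changing neither version, database nor settings. Flag genomes with several substantial hits as possibly contaminated or ambiguous in their markers.
6. Count the dominant calls within each catalogue bin. If they confirm the label, keep it. If they all name the same other SGB, apply that label to the entire bin. If they vary, profile all members and judge them singly.
7. Restore rejected genomes under their MetaPhlAn labels, since they may fill apparent gaps. Set aside those with no label from either source.
8. Enter both labels and the adopted one in the catalogue. Link to the cohort by the exact output identifier, retaining group suffixes.

Now calculate prevalence as the number of people in whom the adopted SGB is detected divided by the number profiled. Rank on that value, and list common SGBs with no linked isolate as culturing targets.

Recheck well-stocked species scoring zero. Those undetected even in their own artificial reads belong on a separate list marked "unknown". Use the adopted labels for linking only, as they do not prove a taxonomic identity.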